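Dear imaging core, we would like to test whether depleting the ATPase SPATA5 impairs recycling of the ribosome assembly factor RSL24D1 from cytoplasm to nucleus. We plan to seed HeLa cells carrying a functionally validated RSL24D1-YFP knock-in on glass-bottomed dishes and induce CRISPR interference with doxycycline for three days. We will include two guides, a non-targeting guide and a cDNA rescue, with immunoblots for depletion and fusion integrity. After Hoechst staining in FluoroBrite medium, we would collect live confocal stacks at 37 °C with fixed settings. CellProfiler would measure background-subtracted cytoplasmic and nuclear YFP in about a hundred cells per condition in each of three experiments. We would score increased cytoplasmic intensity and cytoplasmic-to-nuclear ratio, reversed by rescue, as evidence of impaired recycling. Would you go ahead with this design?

We can start by tracing where the protein should go. RSL24D1 joins immature large ribosomal subunits in the nucleolus, travels out with them and returns after release in the cytoplasm. The logic comes from yeast, where Drg1 removes Rlp24, and it requires a factor that leaves the nucleus and stays on the particle when release fails. SPATA5 and RSL24D1 are the human counterparts, and although the human machinery has additional partners, we have good reason to expect a block to strand the reporter in the cytoplasm.

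Could the tag mislead us? Overexpression or free YFP could each produce cytoplasmic signal, but a functionally validated knock-in and blots for fusion integrity address both. Endogenous fluorescence may be dim, yet confocal sectioning, FluoroBrite and background subtraction suit that problem, and live imaging avoids extraction during fixation. Any background from doxycycline or Hoechst should be shared by the non-targeting control.

The ratio deserves more thought, because disturbed ribosome production can alter nucleoli and lower nuclear signal, raising the ratio without any cytoplasmic accumulation. Your criterion also requires cytoplasmic intensity to rise at fixed settings, which guards against that. Conversely, simply making more reporter should brighten both compartments without much change in their ratio. Three days of depletion could cause indirect effects, but CRISPR interference needs time for existing protein to disappear, and you are claiming impaired recycling rather than direct catalysis. Two guides and rescue tie the effect to SPATA5, and the cDNA should escape repression when driven by a different promoter. Newly made protein that failed to enter the nucleus could contribute, but retention after export is the more natural explanation for this ATPase.

I would go ahead with the design as written. I am fairly confident that the risk of a misleading positive is low, and that a rise in both measures, reversed by rescue, would be sound evidence that depleting SPATA5 impairs RSL24D1 recycling.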